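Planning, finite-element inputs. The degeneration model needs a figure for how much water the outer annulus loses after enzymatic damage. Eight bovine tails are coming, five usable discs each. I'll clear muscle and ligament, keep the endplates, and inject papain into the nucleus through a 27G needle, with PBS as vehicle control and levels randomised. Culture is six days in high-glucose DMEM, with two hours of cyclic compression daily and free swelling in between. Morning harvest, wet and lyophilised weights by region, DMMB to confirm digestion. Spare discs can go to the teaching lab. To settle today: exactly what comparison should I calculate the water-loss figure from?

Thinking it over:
My first instinct is PBS minus papain at day six, within each tail. Both groups get the same puncture and injected volume, so needle damage largely cancels. Disc size and hydration vary along the tail, but randomised levels take care of that, provided I treat the eight animals as my replicates.

The denominator deserves a moment. Papain releases glycosaminoglycan, which lowers dry mass and can make tissue look wetter. That matters greatly in the nucleus. The outer annulus is mostly collagen and lies furthest from the injection, so the distortion should be modest, and the DMMB results will already show its size.

What bothers me more is what the controls do for twenty-two unloaded hours a day. An intact disc, freed from muscle tone and ligaments, draws in medium, and its exposed outer annulus can swell directly, though labs differ on whether it ends up wetter than fresh tissue. Endplates restrain this only partly, and a morning harvest comes after a whole night of recovery from compression. The digested discs have less fixed charge and may simply take up less. I could therefore get a convincing gap between groups even though the papain annulus is as wet as it started, or wetter. The model would then subtract that gap from normal hydration, turning swelling in my controls into dehydration that never happened. Day-six weights alone can't expose this. Some swelling seems very likely, though I can't tell whether it accounts for a little of the gap or all of it.

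So the teaching lab loses its spares. I'll randomly assign one disc per tail to regional weighing on dissection day, before any soaking, leaving two each for PBS and papain. The figure will be the within-tail PBS minus papain difference in outer annulus water per dry mass, with both groups reported against that fresh value. It enters the model as water loss only if PBS stays near fresh and papain falls below it. Otherwise I'll record it as an effect on swelling, unsuitable for that input.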